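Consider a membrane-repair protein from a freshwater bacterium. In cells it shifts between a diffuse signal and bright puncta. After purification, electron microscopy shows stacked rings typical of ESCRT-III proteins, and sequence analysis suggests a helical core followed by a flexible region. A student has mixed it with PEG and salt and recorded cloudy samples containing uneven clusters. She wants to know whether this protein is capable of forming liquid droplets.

The usual test crowds the purified stock, which assumes that the regions responsible for condensation are available. In rings they may be folded and occupied. A better test follows from that difference.

First, suppose droplets require free subunits above some threshold concentration. Stable rings keep the free concentration low however much protein is present, and PEG can cluster the rings themselves. Cells may avoid this through chaperones. We must therefore release subunits before adding PEG and salt.

Second, urea can release them, but it also weakens condensation and eventually unfolds the core. We therefore want the lowest dissociating concentration, located by light scattering, with circular dichroism confirming that the core persists despite some lost helicity. The argument fails if unfolding comes first or if oligomerization drives condensation.

Third, dilution can allow rings to re-form, so the finished sample must retain that concentration, U. With a premix at urea concentration P supplying volume fraction f, and a crowder solution at C, conservation gives

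U = fP + (1 − f)C, so C = (U − fP)/(1 − f).

Taking U = 3 M, P = 4 M and f = 0.6 gives C = 1.5 M. Thus 30 µL of 50 µM protein premix receives 20 µL of 1.5 M urea, 25% PEG 8000 and 250 mM NaCl, both buffered. Her own titration must set U.

Fourth, all large particles scatter. A five-minute reading at 350 nm therefore needs differential interference contrast imaging at fifteen minutes, both at room temperature.

Fifth, attributing droplets to disassembly requires comparison with buffer, urea alone and PEG with salt. An assembly-defective mutant supplies the key prediction, because it should condense without urea. It also permits mapping protein and salt dependence without urea's suppression.

Finally, roundness does not imply fluidity, so she must test fusion or photobleaching recovery. None of this proves that the cellular puncta are condensates.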